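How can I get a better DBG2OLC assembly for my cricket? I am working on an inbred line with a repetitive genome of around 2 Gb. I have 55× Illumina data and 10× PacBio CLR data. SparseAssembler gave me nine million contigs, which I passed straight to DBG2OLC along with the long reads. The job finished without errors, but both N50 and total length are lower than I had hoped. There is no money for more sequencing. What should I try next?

Best answer: Give it fewer contigs. They anchor the overlaps between long reads, and your full set probably includes collapsed repeats that link unrelated reads, shallow errors and uninformative scraps.

Plot depth against length and find where the long contigs cluster. Keep those above 300 bp at roughly 0.5 to 1.5 times that depth, adjusting from the plot. You may lose most contigs and approaching half their bases, yet get a longer, more contiguous assembly, because the long reads still carry that sequence. Evidence is limited, so compare with your existing run at identical settings.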